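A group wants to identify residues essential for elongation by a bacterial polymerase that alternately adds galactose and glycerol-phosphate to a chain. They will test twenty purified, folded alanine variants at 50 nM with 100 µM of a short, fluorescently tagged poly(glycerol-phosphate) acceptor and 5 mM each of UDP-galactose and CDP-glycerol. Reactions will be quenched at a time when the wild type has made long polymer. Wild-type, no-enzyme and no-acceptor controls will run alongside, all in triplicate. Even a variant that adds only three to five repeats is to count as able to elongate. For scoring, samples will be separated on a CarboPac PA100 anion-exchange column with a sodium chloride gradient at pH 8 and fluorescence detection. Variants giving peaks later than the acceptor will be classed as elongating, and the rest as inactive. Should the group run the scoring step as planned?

Since the variants are folded and both donors are in fiftyfold excess over acceptor, I am not much worried that misfolding or a shortage of substrate will masquerade as loss of an essential residue. The no-enzyme control locates the starting material, and the no-acceptor control exposes fluorescent contaminants. Quenching when the wild type has made long polymer will leave slow variants with short chains, which is acceptable provided the scoring recognises them.

Must a chain with three to five new repeats elute later than the acceptor? That would be a safe expectation if the enzyme added more of the same unit, because retention rises predictably along such a series. Here the acceptor has a phosphate on every glycerol, while the extension places a galactose between successive glycerol-phosphates. At pH 8 that sugar is uncharged. Each repeat adds one charge but also neutral bulk, so total charge rises while charge density falls. Binding to an anion exchanger depends on both, as well as on any contribution from the tag. A short extension could therefore elute later, overlap the acceptor or even come off earlier, and I cannot confidently predict which.

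The wild-type control does not settle this. Its long polymer may carry enough charge to elute well after the acceptor, making the assay look sound while saying nothing about the first few repeats. If those products run with or ahead of the acceptor, a slow but competent variant will be called inactive in all three replicates. The group would then label its missing residue essential, misclassifying exactly the variants their definition was meant to include.

I would not run the scoring rule as planned. I would first quench wild-type reactions early, identify products with three to five repeats by mass spectrometry, and see where they elute on this gradient. The variants should then be scored against those positions, on whichever side of the acceptor they fall, with mass spectrometry taking over if the peaks cannot be resolved.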